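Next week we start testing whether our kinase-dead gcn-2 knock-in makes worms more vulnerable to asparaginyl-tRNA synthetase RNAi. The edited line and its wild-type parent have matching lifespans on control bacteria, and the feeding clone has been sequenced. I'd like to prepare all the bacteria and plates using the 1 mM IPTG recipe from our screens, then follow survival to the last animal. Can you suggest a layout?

Hold off on the big batch until you have found an induction level that shortens the parent's life by only about 15–20%. Screening recipes aim for maximal silencing. With an essential enzyme, that can kill worms just as quickly whether their kinase works or not.

Pilot cultures at 0.1, 0.25 and 1 mM IPTG, with plates to match. Keep bacterial density and induction time constant, say 2 hours, and start feeding at late L4. I would try 0.25 mM first, but support for that figure is slim and clones vary, so go by the parent's survival.

For the main run, put both lines on RNAi and on equally induced empty vector, at the chosen dose and one nearby. Verify comparable knockdown by qRT-PCR. Apply a log-rank test to the treated lines, then compare their proportional losses, each given by 1 − (mean lifespan with RNAi / mean lifespan with vector).

If both lines still die quickly and in step, ease the induction further before calling the kinase activity dispensable. If neither suffers, step it up.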